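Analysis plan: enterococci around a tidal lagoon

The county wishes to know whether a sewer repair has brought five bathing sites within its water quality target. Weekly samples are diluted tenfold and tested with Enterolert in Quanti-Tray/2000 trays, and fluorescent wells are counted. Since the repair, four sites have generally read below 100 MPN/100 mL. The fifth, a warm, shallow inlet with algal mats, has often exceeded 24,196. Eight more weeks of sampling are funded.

One site with a distinctive habitat is saturating its trays again and again. Fluorescence shows enzyme activity that some other bacteria share, so a population resident in the inlet could imitate continuing pollution. Enterococci could also truly be abundant there. Blanks, control strains, and further dilution cannot settle which is growing, and neither can confirmation at the other four sites.

1. We will collect about a liter per site, reserving the surplus for membrane filtration on mEI agar and *Enterococcus* qPCR.
2. No tray will be discarded or reported until randomly selected fluorescent wells of both sizes have been tested by *Enterococcus*-specific PCR, with wells opened under BSL-2 containment. This is the essential step, and it applies to every site and date.
3. We will test ten wells per tray, or all positives if there are fewer. When all n confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n), which is 74% for ten.
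4. Trays with no failures will be reported with their MPN and the number tested. For the others, we will test every remaining positive and recalculate from confirmed large and small wells, allowing for dilution, or declare the tray unquantifiable. We will not multiply MPN by the confirmed proportion, because the relationship is nonlinear and a full tray supplies only a minimum.
5. PCR-negative wells will be streaked on mEI and a nonselective agar, and the colonies retested. Recurring interferents will be identified by 16S rRNA gene sequencing.
6. Each site's trays will be compared with its plates and qPCR. Saturation alongside negative plates and occasional qPCR detections suggests interference. A qPCR signal without growth may reflect dead or nonculturable cells.

The repair will be assessed from confirmed results, with earlier readings labeled presumptive. The lagoon's false-positive rate is unknown, so no borrowed correction will be applied. Finding interference would not by itself make the inlet fit for bathing.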